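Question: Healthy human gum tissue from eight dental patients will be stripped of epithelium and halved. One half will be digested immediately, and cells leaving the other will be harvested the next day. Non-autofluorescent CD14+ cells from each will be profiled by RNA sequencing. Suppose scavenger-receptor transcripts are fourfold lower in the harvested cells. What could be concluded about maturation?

Model answer: The two time points have different conditions of entry, since only mobile cells reach the second. Whenever the contributors to an average change along a time axis, their differences get read as development.

Pooled lung-function references probably suffer from this. Ancestry groups with larger predicted volumes dominate the oldest ages, which seems to flatten the apparent decline with ageing.

Here, stationary macrophages could contribute scavenger-receptor RNA to the digest alone. Their absence next day would suggest that dendritic cells had silenced genes which they never expressed strongly.

Nothing about maturation follows yet. In healthy dermis, CD14+ emigrants can be almost entirely CD1c+ dendritic cells, with CD1c− macrophages staying behind. Reports conflict even for skin, so gum needs its own test: digest the leftover tissue and see whether CD1c− cells remain there while being scarce among emigrants. If they do, repeat the comparison with CD14+CD1c+ cells from both halves. Sequence the digest's CD1c− cells separately to see whether they account for the missing transcripts.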